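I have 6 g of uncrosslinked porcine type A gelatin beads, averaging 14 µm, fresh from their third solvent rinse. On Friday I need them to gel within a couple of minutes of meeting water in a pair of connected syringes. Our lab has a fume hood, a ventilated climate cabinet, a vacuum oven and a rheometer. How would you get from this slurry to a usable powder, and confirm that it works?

Use the climate cabinet, provided it is rated for your solvent. The oven at high vacuum would slow the beads' wetting even with its heater off, and your two minutes leave little time for them to hydrate and bond.

1. By Wednesday, set out a thin layer at 25 °C, about 25% relative humidity and atmospheric pressure for 24 hours. Bottle it when the mass has settled, skipping the oven entirely.
2. Time a 20 µL water droplet on the powder. You want it gone in a second or so.
3. Pass 400 mg of beads and 1.6 mL of water through 100 bubble-free cycles, at one per second and 25 °C.
4. Read the storage modulus promptly on parallel plates at 1 Hz, 0.5% strain and 25 °C. Expect around 100 Pa, or several kilopascals with 200 cycles, though these guides come from only one gelatin.

If either check disappoints, compare direct mixing with an hour's prior soak, in triplicate, with identical cycles, air and bead size. If soaking cures it, or anyone has vacuum-dried the powder, add the water an hour early on Friday.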